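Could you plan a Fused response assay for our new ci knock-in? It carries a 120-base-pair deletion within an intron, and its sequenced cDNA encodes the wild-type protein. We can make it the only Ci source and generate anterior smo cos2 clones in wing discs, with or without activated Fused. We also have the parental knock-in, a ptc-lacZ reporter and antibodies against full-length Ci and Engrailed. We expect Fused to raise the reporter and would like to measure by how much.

Removing Cos2 can abolish or reverse the response to Fused (Fu) when Ci has lost a cluster of Fu phosphorylation sites. Your deletion is intronic and the protein is wild type, so every site is present. Your expectation is right, and the cos2 clones are a suitable assay.

Set up the new and parental knock-ins at the same copy number, each with and without activated Fu. Keep the smo cos2 genotype identical across all four groups, and stain and image them together.

Divide each anterior clone's ptc-lacZ intensity by the anterior-posterior border intensity of wild-type discs from that experiment. For each allele, subtract mean activity without Fu from mean activity with Fu, then compare the two increases. The parental allele should go from roughly half the border level to about the full level, which confirms that the kinase works. Expect the new allele to rise too.

Use your full-length Ci antibody to see whether the intronic change affects protein amount, and score anterior Engrailed in case ptc-lacZ saturates.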